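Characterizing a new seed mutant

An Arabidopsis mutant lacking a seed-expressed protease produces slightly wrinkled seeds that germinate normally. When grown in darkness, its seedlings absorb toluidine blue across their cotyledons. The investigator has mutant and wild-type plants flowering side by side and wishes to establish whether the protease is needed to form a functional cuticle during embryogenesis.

Seedling staining cannot settle this, because leakiness can first appear after germination. Test the embryos themselves, once they fill the seed and before they dry. Staging is essential, as normal embryos remain permeable until roughly mid torpedo and seal progressively thereafter. Dissect many stage-matched embryos of each genotype, rejecting any that are damaged. Stain for one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, and wash five times in tap water. Provided wild type stays pale, blue mutant embryos support an embryonic defect, while pale ones suggest that the barrier fails later.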